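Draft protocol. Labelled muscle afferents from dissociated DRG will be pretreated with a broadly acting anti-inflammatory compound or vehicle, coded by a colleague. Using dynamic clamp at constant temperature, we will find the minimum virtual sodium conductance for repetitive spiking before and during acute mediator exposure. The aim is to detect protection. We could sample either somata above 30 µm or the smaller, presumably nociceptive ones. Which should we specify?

Comments. Operator bias is already handled by the coding. The options differ, however, in their distance from the state that the challenge induces, and whatever is nearly there already can show little change for a treatment to oppose. Small afferents are close to repetitive spiking before any mediator arrives. Their vehicle response would be so slight that real protection would probably be reported as none.

In muscle afferents, expect the threshold to fall by about 45% in larger cells and only about 10% in small ones, though these estimates rest on few cells. Amend as follows.

1. Specify transiently spiking neurons above 30 µm, and confirm their shift in a vehicle pilot.
2. From −65 mV, find the least conductance giving more than three spikes at rheobase, redetermining rheobase in every condition.
3. Score zero if mediators alone suffice, and keep the cell.
4. Divide by capacitance and compare absolute falls between treatments.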